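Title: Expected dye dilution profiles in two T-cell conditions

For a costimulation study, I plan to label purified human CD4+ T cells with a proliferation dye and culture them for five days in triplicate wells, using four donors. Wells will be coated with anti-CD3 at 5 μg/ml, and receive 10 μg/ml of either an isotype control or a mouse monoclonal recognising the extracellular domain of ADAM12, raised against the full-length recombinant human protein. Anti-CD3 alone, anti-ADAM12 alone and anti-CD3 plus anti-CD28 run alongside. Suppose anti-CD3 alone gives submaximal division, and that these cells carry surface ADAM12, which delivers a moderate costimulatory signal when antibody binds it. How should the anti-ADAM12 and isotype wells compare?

Each division roughly halves the dye, so a costimulus added to submaximal anti-CD3 should move cells out of the bright, undivided peak and into dimmer generations. Five days is long enough to show this, and the submaximal baseline leaves room for an increase.

The antibody could conceivably bind another surface molecule, such as a related ADAM, which an isotype control would not reveal. To change the expected comparison, that binding would have to deliver a signal comparable to the ADAM12 signal. Nothing here suggests such a target, and immunisation with full-length protein does not itself make a monoclonal cross-reactive. Loss of the response after ADAM12 knockout would strengthen the eventual attribution, but the prediction does not depend on it.

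If the antibodies are co-coated, the second one could also reduce anti-CD3 adsorption. The isotype is present at the same concentration, however, so this should affect both groups similarly. At most, it would place the isotype wells somewhat below anti-CD3 alone.

The anti-ADAM12 wells should therefore show moderately greater dye dilution than the isotype wells, with a smaller undivided peak, more cells in later generations and a higher division index. Isotype wells should lie near anti-CD3 alone, anti-ADAM12 alone should leave cells essentially undivided, and anti-CD3 plus anti-CD28 will probably give the strongest response. The size of the increase will vary by donor, but its direction should be consistent.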